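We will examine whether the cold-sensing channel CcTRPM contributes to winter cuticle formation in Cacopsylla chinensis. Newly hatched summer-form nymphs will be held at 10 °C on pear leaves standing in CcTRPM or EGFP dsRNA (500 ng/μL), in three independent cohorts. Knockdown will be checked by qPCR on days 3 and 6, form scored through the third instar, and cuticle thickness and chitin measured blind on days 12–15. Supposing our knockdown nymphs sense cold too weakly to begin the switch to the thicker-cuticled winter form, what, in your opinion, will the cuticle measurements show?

Every nymph is held at 10 °C, so there is no warm knockdown group to show whether losing CcTRPM disturbs development regardless of temperature. To mislead, such a defect would have to delay moulting or impair cuticle deposition enough to mimic the summer form. Scoring through the third instar should expose stalled or malformed nymphs, and the EGFP group shares both the cold and the dsRNA exposure. A subtler defect would limit how firmly thin cuticle alone could be attributed to cold sensing. Here, however, failed sensing is the premise, and an added growth defect would most likely thin the cuticle further, leaving the direction of the result unchanged.

I therefore expect the CcTRPM knockdown nymphs to have thinner cuticles and less chitin than the EGFP controls on days 12–15. Controls should build the thick, darker winter cuticle, while the knockdown nymphs remain close to the summer form. Because feeding dsRNA usually gives uneven knockdown, some individuals may still switch, leaving cohort averages between the typical summer and winter values.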